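Repeats cannot expose uncertainty in anything that they all share. Some tests of visual attention, for example, agree between halves of one visit but poorly between visits. A person's state that day probably affects every trial, and adding trials does not help.

Similarly, a brain-scan cleaning program with a random starting point gives different answers on different runs. Locking that starting point makes the output repeatable, but only by reproducing one arbitrary result indefinitely.

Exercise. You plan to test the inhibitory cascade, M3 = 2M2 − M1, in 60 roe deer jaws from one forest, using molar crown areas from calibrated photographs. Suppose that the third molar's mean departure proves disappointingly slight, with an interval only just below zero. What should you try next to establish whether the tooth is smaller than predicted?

Solution. Every observation uses the same definition of the quantity being tested. Further sampling would sharpen the estimate without challenging that definition. Area is the locked starting point here, and extra jaws are the extra trials. They could entrench "smaller" even if the teeth were longer than predicted.

Length and area can give opposite signs on identical molars. This is known from a single rodent species and is only a possibility in deer. Since neither measure is demonstrably better, keep the areas and add replicated maximum lengths from the same photographs. Compute D = (M3 − 2M2 + M1)/M1 for each, with 95% bootstrap intervals for the means. Do not average them as you might random runs, or select the stronger result. Report both directions, reserving an unqualified "smaller" for two intervals below zero.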